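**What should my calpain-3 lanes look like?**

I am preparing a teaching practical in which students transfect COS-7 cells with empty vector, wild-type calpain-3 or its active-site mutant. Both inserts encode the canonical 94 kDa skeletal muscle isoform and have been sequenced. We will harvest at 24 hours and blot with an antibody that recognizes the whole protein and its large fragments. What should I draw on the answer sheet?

**Best answer**

First check whether self-cleavage is known to dominate for your isoform in your cells, because that is the only cleavage the mutation removes. The mutant keeps its cleavage sites. With a splice variant or an unfamiliar host, autolysis may be slower and other proteases may do much of the cutting. That is the likely reason to expect similar wild-type and mutant lanes for the hMp84 variant in melanoma cells.

You, however, have the canonical muscle isoform. Its rapid autolysis in COS cells is well established, and an active-site mutation prevents it, so the usual prediction is right.

In the wild-type lane, draw a faint or absent 94 kDa band, with fragments around 55 to 60 kDa. In the mutant lane, draw a strong 94 kDa band with little beneath it. Leave the empty-vector lane free of specific bands, and show an even loading control across all three. Your students can read the accumulation of intact mutant as the result of losing autolysis.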